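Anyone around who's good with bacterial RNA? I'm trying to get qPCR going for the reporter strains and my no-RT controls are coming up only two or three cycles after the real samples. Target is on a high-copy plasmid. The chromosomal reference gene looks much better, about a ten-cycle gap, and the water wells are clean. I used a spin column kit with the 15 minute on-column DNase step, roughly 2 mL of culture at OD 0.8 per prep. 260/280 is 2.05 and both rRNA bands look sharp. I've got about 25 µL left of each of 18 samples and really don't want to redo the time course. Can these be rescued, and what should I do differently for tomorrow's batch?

Yes, these can very likely be rescued. Your RNA sounds intact, and the problem is plasmid carryover, which often survives on-column DNase. A gap of two or three cycles means DNA contributes roughly 12 to 25% of your signal.

Do a second digest in solution, trying two samples first. With TURBO DNase, use up to 10 µg RNA in 50 µL with its buffer and 2 units of enzyme for 30 minutes at 37 °C, then add another 2 units for 30 minutes more. Remove it with the DNA-free kit's inactivation reagent or a cleanup column. Ordinary RNase-free DNase I also works, but avoid heat inactivation without EDTA, since magnesium fragments hot RNA. Keep 5 µL of each original in reserve and treat all 18 identically.

Aim for a gap of at least five cycles, about 3% DNA, and preferably seven or more. Check your most repressed sample, since it will be the worst case. If DNA persists, repeat the digest or extract with TRIzol, whose acidic phenol removes most DNA from the aqueous phase.

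Tomorrow, halve the culture to 1 mL to lighten the column load and make the solution digest routine. Run no-RT qPCR with the plasmid primers before making all the cDNA, because the chromosomal reference will look clean long before the target does.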